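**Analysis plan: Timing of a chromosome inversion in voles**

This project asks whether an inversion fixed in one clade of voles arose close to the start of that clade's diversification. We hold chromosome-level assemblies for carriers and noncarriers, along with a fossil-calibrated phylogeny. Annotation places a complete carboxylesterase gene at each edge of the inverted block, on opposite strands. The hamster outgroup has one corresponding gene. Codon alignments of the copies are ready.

**Primary estimate.** We will report the interval between the carriers' last common ancestor and their divergence from the nearest noncarriers. Paralog divergence will be secondary, because an inversion that splits an established tandem pair resembles one that generated its own duplication through staggered breaks. The hamster cannot resolve this, since a pair could have formed after its lineage diverged. We will not choose a history by counting events.

**Origin of the copies.** We will align both edges against the uninverted arrangement, scoring shared intergenic sequence and truncated genes as support for simultaneous origin. A gene tree will include neighboring family members and the outgroup. Adjacent copies in a noncarrier vole will count as strong evidence of earlier duplication.

**Secondary estimate.** We will compute T = K/(2r), with uncertainty, where K is corrected synonymous divergence and r is a per-lineage rodent neutral rate. Transposons will be excluded.

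**Decision rule.** T will date the inversion only if it fits the interval and the structure indicates staggered breaks. Otherwise it will be reported separately as an approximate upper limit.

**Limitations.** We will screen for gene conversion, which could invalidate that limit. Ancestral polymorphism could make the primary interval too young.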